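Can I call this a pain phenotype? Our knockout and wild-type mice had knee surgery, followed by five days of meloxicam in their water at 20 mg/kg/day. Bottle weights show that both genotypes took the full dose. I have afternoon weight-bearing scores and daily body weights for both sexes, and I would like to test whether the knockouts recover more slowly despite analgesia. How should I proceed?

Most people would cite the bottle weights and compare genotypes, but full intake doesn't establish continuous analgesia. Mice drink mostly at night, and meloxicam's half-life is about 2.3 hours. Six hours without drinking leaves 0.5^(6 ÷ 2.3), or 16%, so your afternoon levels were probably below the estimated therapeutic range, although lost pain relief is unproven. This regimen can also injure the gut and make mice seriously ill, especially females, which could resemble slow recovery. Check gut histology, and repeat with a different drug or route agreed with your veterinarian before claiming a phenotype.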